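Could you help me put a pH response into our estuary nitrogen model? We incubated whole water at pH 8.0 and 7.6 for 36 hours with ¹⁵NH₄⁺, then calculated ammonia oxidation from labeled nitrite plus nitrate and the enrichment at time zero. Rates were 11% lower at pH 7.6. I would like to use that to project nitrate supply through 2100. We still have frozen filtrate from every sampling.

Your enrichment comes from time zero alone, although the community had 36 hours to regenerate unlabeled ammonium. If the label was diluted faster at pH 7.6, you could see an 11% drop with oxidation unchanged, however precise and linear the data. Your projection would carry that artifact through the century.

Before fitting anything, measure ammonium's ¹⁵N fraction, F, in the stored filtrates. For each bottle, calculate:

Corrected rate = reported rate × initial F / time-averaged F.

Build the pH term from the corrected treatment ratio and propagate its uncertainty. If that interval includes one, the projections must allow for no pH response.

If too little filtrate remains, repeat both treatments with parallel bottles containing ¹⁵NO₂⁻ and unlabeled ammonium, matching additions across bottles. Production of unlabeled nitrite, corrected for nitrite oxidation, gives an estimate independent of F.

There is no established correction factor to borrow. Until you have one of these checks, treat the 11% decline as an unverified scenario and run a zero-effect case beside it.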